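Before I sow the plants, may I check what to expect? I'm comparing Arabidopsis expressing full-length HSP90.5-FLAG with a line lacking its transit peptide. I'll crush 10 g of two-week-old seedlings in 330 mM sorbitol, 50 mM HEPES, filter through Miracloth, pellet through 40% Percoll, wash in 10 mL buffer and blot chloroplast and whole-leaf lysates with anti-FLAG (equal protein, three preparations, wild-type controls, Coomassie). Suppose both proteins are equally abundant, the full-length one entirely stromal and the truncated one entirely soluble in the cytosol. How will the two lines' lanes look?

Both lines should give similar whole-leaf bands, but only the full-length line should give a strong chloroplast band. Wild type should show neither. The proteins will run at nearly the same size, roughly 85–90 kDa, because import removes the transit peptide. At equal loading, I'd expect only modest enrichment of the full-length protein in chloroplasts, since they already hold much of a leaf's protein. Could the truncated protein ride along into the pellet? Being soluble, it stays above the Percoll, and washing in 10 mL dilutes any carried-over liquid by roughly a hundredfold. That leaves its chloroplast lane blank, or with just a trace on long exposures.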